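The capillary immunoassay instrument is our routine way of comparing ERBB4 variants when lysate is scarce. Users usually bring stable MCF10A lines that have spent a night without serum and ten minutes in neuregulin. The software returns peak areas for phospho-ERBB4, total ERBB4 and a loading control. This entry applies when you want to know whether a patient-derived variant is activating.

1. Record any match to wild type in those samples as undetermined. Brief stimulation can mask an activating variant, and precise peak areas cannot recover a difference absent from the lysate.
2. Sparsely plate early-passage variant, wild-type, vector and S303F cells. Check expression, which can drift with passage.
3. The next day, wash and withdraw EGF for eight days, retaining 10% serum and other supplements. Feed matched wells with and without 50 ng/mL neuregulin-1β throughout. This step matters most, because it measures signalling under the conditions used to test growth.
4. Lyse, divide phospho by total peak area, and normalise to wild type in the same medium. List total receptor separately, as deprivation may shift it.
5. Confirm that S303F, a known activator, exceeds wild type, or negatives are uninformative. Eight days rests on limited evidence, so run a time course if it fails.
6. Score reproducible increases as activating, preferably with parallel growth data. Take negatives into IL3-deprived Ba/F3 cells, because activity often depends on the host cell.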